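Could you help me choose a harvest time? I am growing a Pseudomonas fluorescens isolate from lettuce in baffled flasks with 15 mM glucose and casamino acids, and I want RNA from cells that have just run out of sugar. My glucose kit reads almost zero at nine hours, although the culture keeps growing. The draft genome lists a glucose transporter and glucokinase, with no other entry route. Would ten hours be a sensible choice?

Run one more time course before fixing the harvest. Pseudomonads can oxidize glucose to gluconate, which stays in the medium with all six carbons and is invisible to your kit. At ten hours, your cells might still have most of that carbon available. Your gene list cannot settle this, since Burkholderia with no annotated glucose dehydrogenase can accumulate plenty of gluconate. How much your isolate makes has to be measured.

Save uninoculated medium, then collect cell-free samples from replicate flasks. Space them closely around nine hours and continue well into stationary phase, because gluconate tends to be used once glucose is low.

Measure glucose and gluconate in each with separate enzymatic assays, and check for 2-ketogluconate. Add the three concentrations in mM to obtain S. The carbon consumed is 6 × [S(0) − S(t)] mmol/L.

Plot S beside growth, and harvest when S approaches zero. If both acids prove negligible throughout, you can time future harvests with the glucose kit alone.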